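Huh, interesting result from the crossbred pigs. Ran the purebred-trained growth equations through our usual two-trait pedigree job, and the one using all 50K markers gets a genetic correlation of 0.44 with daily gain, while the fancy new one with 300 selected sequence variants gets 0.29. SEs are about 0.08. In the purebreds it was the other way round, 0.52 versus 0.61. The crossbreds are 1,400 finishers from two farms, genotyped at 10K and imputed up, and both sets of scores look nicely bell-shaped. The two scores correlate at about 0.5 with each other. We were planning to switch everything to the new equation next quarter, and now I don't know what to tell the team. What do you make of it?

I'd tell the team to keep the 50K equation for crossbreds and put the switch on hold. The 0.15 gap is only suggestive, at a little under two standard errors, but there are good reasons it could be real.

- Imputation is my first suspect. Sequence variants often impute poorly from 10K in crossbreds, and 300 variants leave little redundancy. Bell-shaped scores won't reveal this. Check imputation quality and allele coding at those sites, and that the reference covers every parent breed.
- The variants may tag causal loci only in the training breed, or have different effects in crossbreds. That calls for retraining with crossbred data.
- The 0.61 may be optimistic if the validation pigs helped select the variants. If so, retest in untouched purebreds.

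First, check whether your usual job fixes the score's residual near zero. If so, rerun with that variance and the residual covariance free, since imputation error could distort the two correlations differently.

The deciding test is to genotype the 300 variants directly in 100 to 200 finishers and compare direct with imputed scores. Poor agreement argues for adding them to your chip, while close agreement points to the equation itself. Also try an index of both scores, weighted on one farm and tested on the other, since at a correlation of 0.5 they may complement each other.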